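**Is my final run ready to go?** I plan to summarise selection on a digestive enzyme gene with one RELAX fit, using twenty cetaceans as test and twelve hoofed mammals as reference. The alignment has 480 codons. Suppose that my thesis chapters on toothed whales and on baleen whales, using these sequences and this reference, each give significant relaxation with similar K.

**Best answer:** A single estimate covering several lineages always makes me pause, since combining unlike responses lets one conceal another. In RELAX, one subclade can pull the shared K significantly above 1, indicating intensification, while its relatives in the same habitat are relaxed.

That requires the subclades to disagree, however. Toothed and baleen whales are the two sides of the deepest split among living cetaceans, and on your supposition they shift the same way, by similar amounts, against the same reference.

Agreement between the major subclades is what makes a clade-wide K a reasonable summary. Go ahead and label all the cetacean branches as test, keep your reference, and report the pooled K with its p-value.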